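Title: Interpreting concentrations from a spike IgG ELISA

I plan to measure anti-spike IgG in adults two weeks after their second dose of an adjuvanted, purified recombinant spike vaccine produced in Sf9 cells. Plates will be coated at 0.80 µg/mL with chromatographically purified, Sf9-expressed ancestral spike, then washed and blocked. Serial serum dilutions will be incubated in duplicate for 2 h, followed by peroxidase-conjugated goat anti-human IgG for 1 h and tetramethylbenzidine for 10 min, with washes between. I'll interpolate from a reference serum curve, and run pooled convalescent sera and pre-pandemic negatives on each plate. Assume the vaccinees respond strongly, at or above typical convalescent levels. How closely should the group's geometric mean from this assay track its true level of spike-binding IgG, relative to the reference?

One difference between your vaccinees and a convalescent reference is that only the vaccinees have received Sf9-derived material with adjuvant. Antibodies against host proteins or insect glycans could bind your coating antigen, and this would neither cancel against the reference nor show up in pre-pandemic negatives.

To inflate the geometric mean by even 20%, however, those antibodies would have to supply a fifth as much signal as a strong anti-spike response. Both preparations are purified, so shared contaminants should be a small part of the dose and the coat. Sf9 glycans are mostly short mannose-rich structures with little of the immunogenic core α1,3-fucose found in some other insect lines. At the dilutions that strong responders need, I would expect a minor contribution.

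Vaccine and reference antibodies may also differ in avidity and subclass, which could make their dilution curves non-parallel. With a two-hour incubation and a polyclonal anti-IgG conjugate, that effect should be modest, and your serial dilutions will reveal it if the corrected concentrations disagree.

The group's geometric mean should therefore track its true spike-binding IgG closely in reference units, roughly within ordinary assay error of 10–20%. I would run it as planned, interpolating from dilutions within the curve's working range.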